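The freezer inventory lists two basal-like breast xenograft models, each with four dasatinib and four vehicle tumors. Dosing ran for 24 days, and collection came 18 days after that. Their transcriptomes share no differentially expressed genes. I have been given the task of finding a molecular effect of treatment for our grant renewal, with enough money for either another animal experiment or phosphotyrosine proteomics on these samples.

I will spend it on the stored tumors. Although dasatinib leaves plasma quickly, a course this long can keep its targets underphosphorylated for up to about three weeks, even without a common RNA response. After scaling channels to their supernatant medians, I will take log2(treated / mean vehicle) separately in each model. I expect negative values across Src family kinases, substrates such as annexin, and additional targets such as DDR1. Day 18 is late in a thinly documented window, so I will check both models before promising an effect size.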